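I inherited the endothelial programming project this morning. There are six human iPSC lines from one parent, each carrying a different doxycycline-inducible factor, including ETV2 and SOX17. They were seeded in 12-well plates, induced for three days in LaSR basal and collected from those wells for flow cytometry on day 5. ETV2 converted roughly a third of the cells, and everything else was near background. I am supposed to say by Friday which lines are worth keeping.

I can't discard anything yet, because each score describes a factor in one medium with no passage. Sparse replating can lift SOX17 from a few percent VE-cadherin-positive cells to over 40%, without longer induction or added growth factors. ETV2 can go from about a third to over nine-tenths just by being induced in plain DMEM/F12.

I'll start all six lines at about 10% confluence in LaSR basal, mTeSR and plain DMEM/F12, keeping growth factors and prior maintenance medium constant. On day 2, half the wells get dissociated with Accutase and replated at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. The others stay put, and both arms get uninduced controls. I'll score VE-cadherin, CD34 and CD31 separately and count cells, correcting for the fraction replated.

The case for replating rests mostly on SOX17 in one line, so my paired wells must show whether it helps here. Friday's answer is to keep all six. I'll retire only factors that are demonstrably expressed yet stay low across media, handling, densities and induction lengths.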